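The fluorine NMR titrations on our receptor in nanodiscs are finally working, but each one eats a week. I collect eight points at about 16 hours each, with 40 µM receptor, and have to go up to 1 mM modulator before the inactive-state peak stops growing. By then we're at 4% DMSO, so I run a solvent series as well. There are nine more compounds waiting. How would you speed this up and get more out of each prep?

I'd cut to three concentrations per compound and reserve full curves for the best two. Choose the concentrations from a functional assay on the same discs, titrate into one sample, and share one apo reference per prep. That's about two days per compound.

Next, reduce the compound needed. Your sample probably contains several millimolar lipid, so the 1 mM endpoint may reflect partitioning or solubility more than affinity. Remove any empty discs using the receptor's tag, check for precipitate, and report affinities as apparent, with the lipid concentration. An inactive analogue at 1 mM will show whether simply loading the bilayer favours the inactive state. If your discs are DMPC and the modulators enter through the bilayer, poor penetration might also raise the dose, so check in the functional assay whether native-like lipids lower it.

To drop the solvent series, use stronger stocks and hold DMSO constant, or reuse your existing series with one check per prep. Incubating discs over a dried compound film avoids DMSO altogether, but measure what dissolves by HPLC.

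For acquisition, measure T1 and try a repetition time near 1.3 times T1, checking populations once against a fully relaxed spectrum. Fitting the series globally with shared positions and linewidths needs fewer scans, provided exchange is slow. If the receptor tolerates 80 µM, you get the same signal-to-noise in about four hours, and a Shigemi tube offsets the protein cost.

Save spectra in hourly blocks so you can stop early and spot sample decay.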